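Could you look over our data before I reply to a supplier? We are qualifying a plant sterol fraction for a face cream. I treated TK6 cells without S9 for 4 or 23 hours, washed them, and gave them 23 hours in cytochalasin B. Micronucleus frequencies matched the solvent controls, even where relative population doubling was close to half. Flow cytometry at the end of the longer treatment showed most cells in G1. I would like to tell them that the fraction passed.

That build-up in G1 matters. Micronuclei form at division, so stalled cells may never have entered mitosis with your material present. Recovery lets them divide, but only after you have removed it. Oestradiol can be missed on your schedule even at cytotoxic concentrations, so hold your reply until you have tried two days of treatment.

Repeat both schedules alongside a third, with 48 hours of exposure, a wash, and 23 hours in 4.5 µg/mL cytochalasin B. Give each its own time-matched controls, and keep densities below one million cells/mL. Find the top concentration afresh for the new arm, aiming near 50% relative population doubling in parallel cultures without cytochalasin B. It could be over tenfold lower.

A significant, concentration-related rise beyond your historical limits at acceptable toxicity counts even if it appears only after 48 hours. Report a negative without S9 only if all three arms are valid and negative.

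The arrest explanation is unproven, and carrying it over to sterols is a precaution. Running the arms together will show whether duration matters for yours.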